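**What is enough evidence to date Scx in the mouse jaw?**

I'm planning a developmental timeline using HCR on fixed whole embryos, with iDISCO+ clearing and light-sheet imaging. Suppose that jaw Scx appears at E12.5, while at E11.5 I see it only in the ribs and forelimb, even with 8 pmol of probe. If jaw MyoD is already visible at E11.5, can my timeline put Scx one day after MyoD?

Run HCR on unfixed, fresh-frozen sections before drawing that timeline. Freeze embryos in OCT, cryosection the jaw, probe for both genes on the slide and use a confocal without clearing. Above all, include E11.5, your apparently negative stage.

Facial mesenchyme has low Scx at that age. Sections reveal it, while whole-mount jaws stay negative even when extra probe stains ribs and limb well. Both genes are therefore detectable by E11.5, and your pattern cannot establish which leads. Leave out the one-day gap and section younger embryos next.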